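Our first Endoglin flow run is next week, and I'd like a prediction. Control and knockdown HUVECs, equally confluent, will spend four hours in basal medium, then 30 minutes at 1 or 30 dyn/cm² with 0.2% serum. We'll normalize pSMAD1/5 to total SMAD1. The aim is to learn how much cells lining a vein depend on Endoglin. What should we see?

Differences in cell density often confuse flow experiments, but your monolayers will be matched. What isn't matched is the supply of stimulus in the assay and in the body. A receptor offered very little to bind may lean heavily on an accessory that it otherwise scarcely needs.

A vein is bathed in BMP9, whereas your medium provides only about 1–30 pg/mL, too little to activate ALK1 even halfway. Expect weaker induction after knockdown, probably because Endoglin's help in capturing ligand counts at that concentration. Reading this as the vein's dependence would exaggerate it.

With 20% serum, the same knockdown has no detectable effect at 30 minutes, and by 24 hours it actually elevates pSMAD1/5 at either shear. This is known from cultured cells only, but rich medium is the closer match to your question. Drop the basal-medium step from your main arm, and use complete M199 with 20% fetal calf serum for both flow and static slides. Collect one set at half an hour and another after a full day of adaptation.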